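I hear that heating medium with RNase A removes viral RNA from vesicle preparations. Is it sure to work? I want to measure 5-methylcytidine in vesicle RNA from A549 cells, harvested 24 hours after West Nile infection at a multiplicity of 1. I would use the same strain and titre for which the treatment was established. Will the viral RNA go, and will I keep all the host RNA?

Yes, in that system the treatment makes viral RNA in the pellet undetectable by endpoint RT-PCR. And yes, host RNA remains, including miRNA and mRNA. Whether you keep all of it, or even most, is not known.

Put 1 U/mL RNase A into clarified medium, heat at 56°C for half an hour, spin, and precipitate with ExoQuick-TC. Do likewise for mocks, and demonstrate inactivation by plaque assay before easing containment. Don't omit the enzyme. Heat by itself abolishes detectable infectivity but leaves viral RNA traces, which a bulk methylation measurement would lump in with host RNA.

Selective host losses could shift your methylation ratio, and matched mocks would not expose a shared bias. To look for such losses, add RNase to both halves of a harvest, heat one, and keep the other at 37°C as infectious material. Compare viral RNA and a few host vesicle RNAs by RT-qPCR, using a spike-in added at lysis. If host levels are alike and only the unheated half shows virus, proceed with methylation measurements on each preparation that passes viral RT-PCR.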